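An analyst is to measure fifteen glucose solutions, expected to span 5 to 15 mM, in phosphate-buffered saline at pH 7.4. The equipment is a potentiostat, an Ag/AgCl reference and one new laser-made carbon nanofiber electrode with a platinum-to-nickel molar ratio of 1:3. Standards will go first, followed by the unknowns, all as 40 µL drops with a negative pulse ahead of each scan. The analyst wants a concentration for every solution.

Question 1. Why is it not enough to pulse, scan and move to the next drop?

Answer. The electrode's oxidation current decreases over successive scans, so unknowns read after the standards can be underestimated. This happens at 10 mM glucose, although the extent may be different in weaker solutions. During the pulse, platinum produces hydroxide locally, allowing oxidized nickel to oxidize glucose in a neutral sample. The pulse does not keep the response from fading.

Question 2. What sequence should be used, and which part protects later readings?

Answer. First run five conditioning cycles, renewing the buffer each time, to cut the background and clarify the nickel peaks. For each measurement, leave the drop unstirred and apply −0.9 V for 20 s. Scan without delay from 0 to +0.8 V and back, with 50 mV/s as the starting choice. Next, keep the same drop in place for 60 s at −0.2 V. Finally, replace it.

The minute at −0.2 V is what protects later readings, and it outperforms a hold at 0 or +0.2 V. It possibly detaches gluconate from the nickel, but it may act by restoring the nickel oxide or local pH instead.

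Question 3. How should the scans become concentrations?

Answer. Divide the anodic current near +0.7 V by the cathodic current near +0.5 V and take the absolute value. This ratio is linear up to about 4 mM, compared with about 0.5 mM for the anodic current itself. Its poorer detection limit, around 0.3 mM, is no obstacle here, since fivefold dilution in buffer puts the unknowns at 1 to 3 mM. Inspect the raw currents too, as a steady ratio does not prove a steady signal, and include controls for any likely interferents. The analyst should apply the hold after every standard and unknown, read each ratio from that electrode's calibration line, and multiply by five.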